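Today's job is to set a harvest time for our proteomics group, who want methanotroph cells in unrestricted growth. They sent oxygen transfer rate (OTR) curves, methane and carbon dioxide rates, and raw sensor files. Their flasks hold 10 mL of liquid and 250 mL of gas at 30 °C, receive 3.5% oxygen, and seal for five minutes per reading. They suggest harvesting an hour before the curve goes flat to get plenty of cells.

The harvest depends on when growth first slows. With so little oxygen, I expect OTR to round into its plateau over hours, so their suggestion could deliver cells that are already oxygen-limited. Headspace oxygen drops during each closure and as respiration builds, shrinking the driving force while demand grows.

1. I will estimate the ceiling as kLa × C*, the transfer coefficient times oxygen saturation under this feed. That is about a sixth of the ceiling in air, and the real plateau may be slightly lower.

2. I will calculate fractional loss per closure as OTR × liquid volume × closure time × RT / (oxygen partial pressure × gas volume). Assuming 0.010 mol/L/h, and using litres, hours and bar, I get 0.010 × 0.010 × (5/60) × 25.2 / (0.035 × 0.25), or about 2.4%. A small dip does not promise a sharp corner, so I will also inspect the sensor files for drift across cycles.

3. The deciding step is to plot ln(OTR) against time and fit only the straight stretch. Including the shoulder would lower the fitted growth rate. I will place the harvest comfortably before that stretch ends.

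4. I will request additional fills of 5 and 20 mL. Larger fills should slow sooner and level off lower if transfer is limiting. Methane is an unlikely limit if its uptake stays well below its own transfer capacity.

5. I will check oxygen consumed and carbon dioxide produced per mole of methane. Both should rise as oxygen becomes limiting, and the harvest should precede that rise.

6. Nitrate exhaustion can mimic these signs, so I will ask for a flask with extra nitrate and see whether the bend moves.

The evidence for this shape is narrow, and oxygen affinity may contribute alongside depletion. I will therefore take the timing from their own curves.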